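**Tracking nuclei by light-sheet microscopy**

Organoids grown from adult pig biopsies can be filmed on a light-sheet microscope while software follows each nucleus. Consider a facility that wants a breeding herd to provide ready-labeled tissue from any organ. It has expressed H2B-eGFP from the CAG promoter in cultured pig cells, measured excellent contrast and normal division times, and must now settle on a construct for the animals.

The donor's lifelong health should govern this choice. Although cultures and newborns appear normal, CAG-H2B-eGFP pigs can suffer severe neurodegeneration at three to five months, probably from surplus histone fusion. The facility should instead knock a promoterless IRES-H2B-eGFP into the 3′ untranslated region of one ACTB allele, preserving actin's coding sequence and polyadenylation signal. This yields roughly half the fluorescence, still enough to see chromosomes, and supports healthy, fertile animals. Because the tolerated dose is unknown, gait must be followed well beyond five months before the herd grows.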